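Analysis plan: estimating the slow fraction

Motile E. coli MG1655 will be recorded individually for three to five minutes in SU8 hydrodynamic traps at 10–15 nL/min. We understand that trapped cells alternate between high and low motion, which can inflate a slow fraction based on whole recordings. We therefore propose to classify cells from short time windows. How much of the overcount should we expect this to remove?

No particular reduction will be assumed, because windowed classification is not established as more accurate. Traces do expose low scorers that reach vigorous motion, but a quiet spell covering the entire recording still looks persistent. We will plot intensity standard deviation in sliding 5-second windows, relative to an empty trap, and provisionally count cells as slow when over 90% of their windows lie below a threshold fitted between the two levels. We will report time spent slow separately, state and vary the recording length, and present any slow fraction that keeps declining with length as an upper bound.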